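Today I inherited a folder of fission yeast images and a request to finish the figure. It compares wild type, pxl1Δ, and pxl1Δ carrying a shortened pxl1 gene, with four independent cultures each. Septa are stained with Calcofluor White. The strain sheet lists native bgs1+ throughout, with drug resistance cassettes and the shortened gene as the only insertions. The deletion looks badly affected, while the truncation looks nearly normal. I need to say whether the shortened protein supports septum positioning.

Before I believe a nearly normal pxl1 strain, I want to know whether anything else in it could be doing the rescuing. GFP-Bgs1 would be my concern. It partly masks sliding and septation defects in pxl1Δ and is said to help an rng2 mutant as well. Since it cannot make centered wild-type septa any more centered, even a matched comparison in that background would probably understate what was lost.

The strain sheet settles this. Bgs1 is native, none of the insertions encodes a fluorescent fusion, and the signal comes from a wall stain. I can take the phenotypes at face value and work with the images I have.

First I'll shuffle the filenames so that I score blind. I'll include every intact cell whose ends I can see clearly, and classify it as having no septum, one septum or several. Those last two categories will stay separate in the figure.

For cells with a single septum, I'll record total length as L and the distance to the closest tip as d. My spreadsheet will calculate percent offset as 100 × (L/2 − d)/L. I'll display all three distributions and work out the proportion above 10% for each culture.

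Next I'll subtract the wild-type proportion from the deletion's to get the cost of losing Pxl1. Subtracting the wild-type proportion from the truncation's gives the defect that remains with the shortened protein, and deletion minus truncation gives the amount restored. Each difference gets a confidence interval, with the four cultures serving as the replicates. I'll handle the septation frequencies the same way.

If the truncation sits close to wild type and well away from the deletion, with intervals tight enough to show it, I'll write that the shortened protein supports largely normal septum positioning under these conditions. The legend will give the genotypes and the stain. I can start measuring this afternoon.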